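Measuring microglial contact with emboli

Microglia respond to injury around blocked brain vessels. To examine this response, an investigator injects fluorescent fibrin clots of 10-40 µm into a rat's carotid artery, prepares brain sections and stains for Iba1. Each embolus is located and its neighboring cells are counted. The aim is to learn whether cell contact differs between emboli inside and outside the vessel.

A conventional schedule spreads collections across a week, because clots remain visible for days in mice. In rats, however, small fibrin clots can become undetectable in vessels and parenchyma within one day, leaving no emboli around which to count.

Begin instead with a pilot, collecting immediately and after 1, 3, 6 and 24 hours. Add a known quantity of polystyrene beads of a different color, keeping it low because beads also injure vessels. Exclude animals with few or no beads. Count both particles in the same sections and calculate the fraction remaining as (clots/beads at time t)/(clots/beads at time zero), remembering that fragmentation can raise it. Measure microglial contact while clots are still numerous.

When early brains contain fibrin and later brains contain only beads, clearance is likely, but neither its route nor a role for microglia has been shown. To follow extravasation over days, use beads and restrict the conclusions to them.

The pilot matters because evidence for rapid clearance is narrow. It should not be assumed for larger or lysis-resistant thrombi, or for cholesterol or calcified emboli.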